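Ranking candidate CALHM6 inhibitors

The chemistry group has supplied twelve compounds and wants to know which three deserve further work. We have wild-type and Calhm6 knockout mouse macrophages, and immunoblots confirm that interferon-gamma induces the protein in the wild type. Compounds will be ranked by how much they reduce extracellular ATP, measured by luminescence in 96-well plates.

1. Establish a genotype difference before ranking anything. Brief calcium chelation, as used for CALHM1, leaves no CALHM6 signal to inhibit, probably because even abundant protein stays intracellular until recruited.
2. Plate roughly 50,000 resting cells per well in normal calcium-containing medium. Include both genotypes for every compound and vehicle to expose unrelated effects.
3. Add compound together with poly(I:C) at 50 µg/ml, LPS at 100 ng/ml and ARL 67156 at 1 mM. The stimuli activate the cells, while ARL 67156 protects escaping ATP. Omit both stimuli from baseline wells.
4. Allow three undisturbed hours at 37°C, because ATP builds up slowly.
5. Read supernatants against nanomolar standards containing matching medium and compound, which corrects for luciferase interference. Check LDH to exclude lysis.
6. Calculate D, the stimulated rise in wild type minus that in knockout. Rank by 1 − D(compound)/D(vehicle).
7. Repeat before choosing, since the signal is small and these conditions have little validation. Blot for CALHM6 as well, because a hit might merely prevent its induction.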